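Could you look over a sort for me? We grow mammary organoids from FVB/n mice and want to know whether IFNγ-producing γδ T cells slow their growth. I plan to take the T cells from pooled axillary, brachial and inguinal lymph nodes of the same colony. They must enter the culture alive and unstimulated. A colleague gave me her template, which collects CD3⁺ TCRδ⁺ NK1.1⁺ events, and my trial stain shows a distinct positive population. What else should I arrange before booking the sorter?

Change the final gate to CD27⁺, and accept those cells whatever their NK1.1 signal. Your colleague's template suits C57BL/6J mice, where NK1.1 is higher on CD27⁺, IFNγ-biased γδ cells. In FVB/n lymph nodes and lung, it is higher on CD27⁻, IL-17-biased cells. Even with a distinct stain, you could enrich IL-17 producers and credit their effects on the organoids to IFNγ producers.

Run a pilot as follows.

1. Stain the pooled nodes with a viability dye and antibodies to CD45, CD3, TCRδ, CD27, NK1.1 and PD-1. Prepare another tube with everything except CD27.
2. Gate live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes, and use the tube lacking CD27 to place the positive boundary.
3. Plot NK1.1 against CD27, alongside C57BL/6J nodes if possible. Evidence for the strain difference is limited, so check your own colony.
4. Collect all CD27⁺ cells, and save CD27⁻ cells for an IL-17-biased comparison culture.
5. Confirm that few collected CD27⁺ cells are CD3-bright and PD-1-high, a pattern suggesting contamination with IL-17-biased Vγ6⁺ cells.
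6. Give spare aliquots of both fractions PMA, ionomycin and brefeldin A for three hours, then stain intracellularly for IFNγ and IL-17A.
7. Use the pilot yield to decide how many donors to pool.

Do not add NK1.1 as a second requirement after CD27. It has no demonstrated benefit in FVB/n, costs cells and may concentrate Vγ6⁺ contaminants. NKG2D will not help either, because it favors CD27⁻ cells in both strains. If you need greater purity, try Ly6C, test cytokines in the cells it keeps and rejects, and adopt it only if the gain justifies the loss.

Finally, describe the cells as IFNγ-biased. CD27 only enriches for producers, and your comparison culture may make some IFNγ too.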